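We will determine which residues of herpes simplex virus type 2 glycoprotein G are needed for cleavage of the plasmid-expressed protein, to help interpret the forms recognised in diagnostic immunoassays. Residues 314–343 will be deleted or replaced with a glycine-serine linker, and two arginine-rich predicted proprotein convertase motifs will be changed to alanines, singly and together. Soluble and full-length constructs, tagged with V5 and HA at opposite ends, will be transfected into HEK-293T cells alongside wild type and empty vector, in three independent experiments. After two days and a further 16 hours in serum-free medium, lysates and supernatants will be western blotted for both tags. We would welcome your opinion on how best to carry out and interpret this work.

Glycoprotein G is cleaved in the secretory pathway into a secreted N-terminal fragment and a heavily O-glycosylated, membrane-anchored C-terminal fragment. Tags at opposite ends let you follow each product and identify the precursor, which carries both.

Could HEK-293T cells give peculiar sequence requirements? They would need unusual processing enzymes, but they are human cells with a conventional secretory pathway and the widely expressed convertase furin. Cleavage efficiency may differ between lines, but the residues recognised are unlikely to, and wild type provides the comparison in every experiment.

The design is suitable as planned. Place the N-terminal tag after the signal peptide, use two-colour detection, and quantify the cleaved fraction across lysate and supernatant, expecting glycosylated forms to run above their predicted masses. Loss of cleavage with both deletion and linker replacement implicates the sequence of residues 314–343, whereas rescue by the linker suggests a spacing requirement. A block with one motif mutant identifies that motif as necessary, and a block only in the double mutant indicates redundancy. Secretion of uncleaved soluble protein would confirm that trafficking is intact.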